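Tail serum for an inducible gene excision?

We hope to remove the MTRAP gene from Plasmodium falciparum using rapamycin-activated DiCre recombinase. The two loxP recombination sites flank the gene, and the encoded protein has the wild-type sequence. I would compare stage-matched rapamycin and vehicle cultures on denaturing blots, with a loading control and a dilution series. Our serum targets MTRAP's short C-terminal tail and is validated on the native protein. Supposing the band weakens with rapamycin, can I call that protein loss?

Best answer: A band's intensity comes from both the amount of protein on the membrane and how well the antibody binds it. You can read intensity as amount whenever binding is the same across your samples.

That condition can fail when something is fused to the region an antibody targets. In P. falciparum, attaching the degradation tag DDtm to MTRAP's tail makes the tail serum miss the protein on denaturing blots, even though the parasites still contain it. People working with that fusion need an antibody against a more distant region.

Your loxP sites leave the protein sequence alone. Any MTRAP left after rapamycin, whether made before excision or by parasites that escaped it, has the same tail as the protein on which your serum was validated.

So yes, a weaker band means less MTRAP. Take signals within the linear part of your dilution series, normalise them for loading, and report 1 − (rapamycin signal / vehicle signal). Go ahead with the serum you have.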